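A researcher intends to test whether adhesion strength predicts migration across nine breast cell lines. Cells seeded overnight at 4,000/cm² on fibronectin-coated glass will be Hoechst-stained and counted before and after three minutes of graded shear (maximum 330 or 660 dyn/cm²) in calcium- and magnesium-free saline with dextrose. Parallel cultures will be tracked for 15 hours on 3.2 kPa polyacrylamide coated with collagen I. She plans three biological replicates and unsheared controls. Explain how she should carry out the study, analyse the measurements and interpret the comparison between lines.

She needs one adhesion value and one migration value per line, each measured under uniform conditions. Fibronectin and collagen I engage different integrins, which might seem to undermine the comparison. However, she is asking whether a standard adhesion test predicts migration, and that does not require matching ligands. Every line meets the same two surfaces, and the assays share β1 integrin and much of the focal adhesion and contractile machinery. Ligand preferences could add scatter, but a correlation would still be real prediction, so the design can stand.

She should run both assays from the same passage, mixing lines across days. Time in the cation-free saline must be identical, because removing calcium and magnesium progressively weakens integrin binding. She should image the same positions before and after shear, calculate the fraction of nuclei remaining at each stress, and correct for losses in the unsheared controls. A sigmoidal fit then gives τ50, the stress that detaches half the cells. The 330 dyn/cm² range suits weak lines and the 660 range suits strong ones. Any line that never reaches half detachment should be reported as a lower bound.

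For migration, she should image about every 15 minutes and track roughly 50 isolated, non-dividing cells per replicate, calculating speed, net displacement and persistence. Speed is a sensible primary outcome to choose in advance.

She should average within each replicate, then across the three, and plot migration against τ50 with error bars. The sample size for the correlation is nine lines, so a Spearman coefficient needs a magnitude of about 0.7 to reach significance.

A strong negative correlation would mean that weaker adhesion predicts faster migration in these assays, and a positive one would mean the reverse. Neither establishes causation, and a nonsignificant result would leave a modest relationship possible.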